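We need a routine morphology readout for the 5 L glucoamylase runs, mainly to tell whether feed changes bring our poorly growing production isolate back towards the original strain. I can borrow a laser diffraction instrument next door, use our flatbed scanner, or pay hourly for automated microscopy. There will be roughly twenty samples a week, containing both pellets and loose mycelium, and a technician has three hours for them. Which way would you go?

I'd use the flatbed scanner, with a simple sieve measurement to cover the loose mycelium. You have nine minutes per sample, which should be enough once analysis is batched, and the scanner is always available. It measures pellets well but cannot resolve individual hyphae, so on its own it could miss a shift towards dispersed growth.

Take a well-mixed sample with a wide-bore pipette, dilute it roughly 10 to 50 times in saline, and pour a shallow layer into a Petri dish. Scan several dishes together at 1200 to 2400 dpi, in transmitted light if available or against a black background, with automatic corrections off. Aim for 200 or so separate pellets, and have a Fiji macro report median diameter, size spread, aspect ratio and solidity.

Rinse a second aliquot of 5 to 10 mL gently through a sieve of about 250 µm, then filter, dry and weigh both fractions. That gives you total biomass and the proportion in pellets and large clumps. Check once under a microscope that the mesh separates your material sensibly. If time gets tight, sieve only the key time points.

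Establish the target range from the original strain, ideally over three runs, and compare at matched process stages and agitation, since shear also changes morphology. Track each measurement separately, and if solidity falls while the rest improve, check pellet edges before rejecting the feed, since healthy hyphae returning in patches may roughen the outline. Plot growth and glucoamylase activity alongside, because a feed could restore appearance without restoring performance. At the outset, pay for one microscopy session on about ten contrasting samples to confirm that the routine method sees the differences that matter.

Automated microscopy becomes the better choice if most biomass is dispersed, or if the strains differ mainly in branching. In that case, fix samples and image them in batches to contain the cost. Laser diffraction is quick and suits compact particles within the instrument's range, but it reports sphere-equivalent sizes weighted by volume, so large pellets can swamp the loose material. I'd borrow it only if size alone proves to track recovery.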